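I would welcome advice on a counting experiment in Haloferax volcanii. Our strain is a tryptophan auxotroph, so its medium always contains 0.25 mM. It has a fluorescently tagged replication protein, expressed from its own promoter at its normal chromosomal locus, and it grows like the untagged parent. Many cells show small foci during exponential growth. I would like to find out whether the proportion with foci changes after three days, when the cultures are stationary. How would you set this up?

A straightforward count will answer this. The detail I checked was what drives your fusion. When a stable, self-assembling fusion comes from a plasmid's tryptophan-inducible promoter, a supplement like yours acts as continuous induction. It can produce single, bright, persistent foci that are probably aggregates. Stationary cells without tryptophan can be positive just as often through leak, although their multiple spots are around ten times fainter and disappear after about 12 hours of renewed growth.

Your gene uses its own promoter on the chromosome, so that route to excess protein is absent. Keep your strain and medium, and proceed normally.

1. Start at least three cultures from separate colonies, along with the untagged parent. Separate cultures provide the replication for your comparison.
2. Sample each during exponential growth and again at three days. Record optical density to confirm that growth has levelled off by the second sample.
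3. Mount the cells on agarose pads made with suitable salts, and image promptly. Choose fields in phase contrast so that fluorescence does not influence your selection.
4. Hold illumination, exposure and focal sampling constant, and avoid saturated pixels. A change in sensitivity between sessions could otherwise look like a change in frequency.
5. Outline the cells and subtract background. Use the untagged parent at both ages to choose a detection threshold that rejects autofluorescence, then apply it throughout. Inspect some fields with their labels hidden to check the calls.
6. Score a few hundred cells per sample. Divide the number with at least one focus by the total scored.
7. Subtract the exponential proportion from the stationary proportion for each culture. Plot the pairs, and report the mean difference with its confidence interval, treating cultures as the replicates.

You can then state directly whether the proportion of cells with foci differs between the two growth phases.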